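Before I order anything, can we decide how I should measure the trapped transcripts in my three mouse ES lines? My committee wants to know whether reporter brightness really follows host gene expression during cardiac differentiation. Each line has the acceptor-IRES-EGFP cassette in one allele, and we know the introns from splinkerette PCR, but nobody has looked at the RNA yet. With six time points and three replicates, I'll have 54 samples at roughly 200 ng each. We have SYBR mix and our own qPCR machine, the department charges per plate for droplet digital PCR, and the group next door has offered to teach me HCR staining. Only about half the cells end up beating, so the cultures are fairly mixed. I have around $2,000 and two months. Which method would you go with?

I would use SYBR qPCR for all 54 samples, paired with flow cytometry for EGFP, then HCR at two or three time points. In mixed cultures, bulk RNA and brightness can rise together simply because cell proportions change, so you need HCR to show that they agree within cells.

- In weeks 1 and 2, amplify cDNA from the upstream exon into the EGFP coding sequence in each line and sequence the products, including unexpectedly short ones. Splinkerette PCR locates the insertion but does not establish splicing, so order only these primers first. Your cassette may splice as designed, but a cryptic acceptor can remove the IRES while preserving fluorescence, and a linker or IRES primer would miss those transcripts.
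- Design two assays per line, 80 to 150 bp long: across the sequenced junction for the fusion, and upstream to downstream exon for normal message. The latter includes any splicing around the trap. Require single melt peaks and 90 to 110% efficiency.
- Reverse transcribe 100 ng of DNase-treated RNA per sample and save the rest. Both assays, two validated reference genes and Tnnt2 in duplicate come to 540 wells, or about eight 96-well plates with controls and standards.
- Split each harvest between RNA and flow, using differentiated parental cells as the negative control, because cardiomyocytes are autofluorescent.
- In weeks 4 to 7, run HCR for host RNA and Tnnt2 in red and far-red channels, and compare with EGFP cell by cell. Target host exons downstream of the insertion so the probes exclude the fusion. Pilot one line to check that EGFP survives processing, and use anti-GFP if it does not.

Allow roughly $600 for primers, reverse transcription and sequencing, $1,000 for HCR and $400 for flow and repeats. Get a probe quote early and ask to borrow amplifiers. If HCR proves too expensive, sort dim, medium and bright cells and run the same qPCR assays. Droplet digital PCR is only worthwhile if Cq values exceed about 30 or you need precise fusion-to-normal ratios.

Expect brightness to lag when a host gene switches off, since EGFP has a half-life of about a day. If fusion RNA falls with host RNA, the trap is still reporting faithfully.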